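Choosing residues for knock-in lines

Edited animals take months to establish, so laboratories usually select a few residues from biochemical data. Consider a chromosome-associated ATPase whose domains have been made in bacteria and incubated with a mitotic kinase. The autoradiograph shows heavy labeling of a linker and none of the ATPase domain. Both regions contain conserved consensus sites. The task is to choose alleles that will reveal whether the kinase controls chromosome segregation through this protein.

Resolve the unlabeled domain before choosing alleles. Otherwise, healthy linker mutants could wrongly suggest that phosphorylation is dispensable. Bacterial misfolding can silence a long fragment whose shorter segments are good substrates.

For each cluster within the domain, assay a longer construct and an internal one of roughly 120 residues, shifting boundaries until a short version is soluble. Select conserved sites from every region with reproducible, kinase-dependent labeling, regardless of intensity. Before editing animals, confirm the residues and seek their phosphorylation in native protein, because shortening can expose sites the kinase never normally reaches.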